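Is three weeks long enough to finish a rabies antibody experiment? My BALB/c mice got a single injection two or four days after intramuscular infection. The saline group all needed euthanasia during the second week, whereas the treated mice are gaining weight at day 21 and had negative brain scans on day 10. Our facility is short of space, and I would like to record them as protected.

No, keep them for months. Your mice are 17 to 19 days past injection, within the two-to-three-week window when virus can rebound. Passing that window won't settle it either, since immunocompetent mice can die roughly ten weeks after infection. A dose that only stalls rabies would also produce negative early scans and longer life than saline. Continue health checks and rescan the muscle, spine and brain. Earlier treatment is usually better, but experience with timing and relapse is mixed among labs, so compare your two groups' long-term outcomes yourself.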